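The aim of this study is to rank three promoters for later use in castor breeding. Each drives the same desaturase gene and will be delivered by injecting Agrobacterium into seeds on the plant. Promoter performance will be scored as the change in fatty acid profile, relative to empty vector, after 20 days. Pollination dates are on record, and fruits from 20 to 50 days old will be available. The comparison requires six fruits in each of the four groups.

Only fruits about 40 days past pollination will enter the comparison. Younger ones might seem to promise a larger signal, but injection at 20–30 days leaves almost nothing alive to analyze. By day 50, oil synthesis has passed its peak. All seeds will receive a dilute suspension (optical density 0.2) and a second puncture to relieve pressure. We still anticipate losing up to three fruits in five, so each group requires at least 6 ÷ 0.4 = 15 injected fruits, divided further by the fraction of survivors expected to express. Abortion will be reported by group.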